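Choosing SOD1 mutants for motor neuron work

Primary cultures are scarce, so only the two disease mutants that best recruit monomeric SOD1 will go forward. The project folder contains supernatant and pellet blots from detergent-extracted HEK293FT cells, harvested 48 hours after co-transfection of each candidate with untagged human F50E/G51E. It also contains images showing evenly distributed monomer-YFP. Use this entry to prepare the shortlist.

1. Hold off ranking by pelleted monomer. Overexpressed alone in these conditions, F50E/G51E becomes roughly as insoluble as A4V, so a candidate that recruits nothing could score well.
2. Disregard the images as evidence of solubility. Protein can pellet without forming visible inclusions, and the fusion is a different construct.
3. Fractionate the untagged monomer alone beside wild type and A4V, matching cells, expression, timing and detergent. Calculate pellet divided by supernatant. The simple pellet readout is usable only with a baseline near wild type.
4. Otherwise, compare that ratio with and without each candidate at 24 and 48 hours. Subtracting one background value is unsafe, because co-expression can even lower insolubility early on.
5. Test association separately, since different aggregates sediment together. Wash out diffusible fluorescent fusions with 0.1% saponin for 30 minutes before fixing, and score monomer retained in mutant inclusions. Include single fusions and swapped tags, because tags can drive retention.
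6. Shortlist candidates whose association survives the swap. If none does, report that these data cannot rank recruitment before anyone commits neurons.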